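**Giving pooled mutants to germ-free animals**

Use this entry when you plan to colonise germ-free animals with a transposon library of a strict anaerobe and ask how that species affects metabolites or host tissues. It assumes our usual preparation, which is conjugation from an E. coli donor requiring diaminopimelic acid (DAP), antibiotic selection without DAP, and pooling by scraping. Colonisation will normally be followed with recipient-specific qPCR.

1. **Schedule E. coli tests for both inoculum and animals.** E. coli can be found in stool DNA after mice receive only a Bilophila wadsworthia library made with MFDpir. Donor cells seem to survive selection, so we check other pairings as a precaution. Recipient-specific qPCR cannot do this job.

2. **Plate the actual inoculum aerobically, with and without DAP.** Air excludes the recipient, and DAP lets the donor grow. Do not count on the earlier antibiotic, since a donor expressing the transposon's resistance gene is resistant too.

3. **Include the donor as a control, and test colonies for a marker such as pir.** The control shows that the plates can recover donor. The marker helps distinguish it from other E. coli.

4. **Hold any inoculum containing donor.** Start by trying a second counterselection that acts independently and leaves the recipient unharmed. It may not succeed, so retest before dosing.

5. **Repeat the plating on stool from library-only animals.** Your conclusions concern what the animals carry, which an inoculum sample alone cannot establish.

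6. **Use shotgun profiling as another route to detection.** It finds E. coli DNA without showing that the cells are alive. To estimate each species' load, multiply its relative abundance by the total cell count from flow cytometry.

7. **Record negative or missing tests accurately.** When inoculum and animals are both negative, continue and give the detection limit, so readers know what could have been missed. Without tests, write "animals given the library" and note that donor carryover was not ruled out.

8. **Treat a positive result as a mixed exposure.** E. coli might affect your endpoint, and detection alone says neither whether nor how much. Report both organisms, and reproduce the key differences with a pure culture or a verified donor-free library before crediting the recipient.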